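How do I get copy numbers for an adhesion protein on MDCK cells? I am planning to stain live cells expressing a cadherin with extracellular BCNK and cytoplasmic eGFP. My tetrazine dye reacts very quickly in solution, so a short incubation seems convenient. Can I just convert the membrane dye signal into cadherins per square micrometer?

First find out what share of your cadherin takes up dye, because solution rates won't tell you. With tetrazine-Alexa568 at one IL-4 receptor site on HEK293T cells, a burst of a minute or two gives way to a crawl, and five minutes labels around a fifth. Other labs' results are mixed, so your cadherin needs its own test.

Give pre-chilled cells 1.6 µM dye on ice for 2, 5 and 30 minutes, with no-BCNK cells as background. Pushing the dose risks unhealthy cells for a shrinking gain.

Use fluorescence correlation spectroscopy at your imaging settings to get the brightness per molecule of eGFP and dye. Unquench the dye beforehand by leaving 100 nM with 500-fold excess BCNK for 30 minutes. Divide the membrane count rates from 15-40 cells by those brightnesses. Your labeled fraction is then dye molecules ÷ (eGFP molecules ÷ 0.8), where 0.8 covers dark eGFP.

If healthy cells get close to 100%, take the shortest time that achieves it. Otherwise, keep your staining conditions identical and divide your counts by the fraction.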